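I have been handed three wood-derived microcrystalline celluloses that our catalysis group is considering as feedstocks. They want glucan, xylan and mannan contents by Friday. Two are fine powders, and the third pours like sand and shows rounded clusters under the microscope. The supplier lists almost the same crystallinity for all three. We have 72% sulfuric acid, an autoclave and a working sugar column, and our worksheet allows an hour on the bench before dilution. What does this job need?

The sandy one needs thought. Acid probably enters those dense clusters slowly, so an hour may leave cellulose undissolved, however similar the crystallinities look. I would understate glucan and exaggerate hemicellulose's share, and normalising to 100% would conceal it.

I will ball-mill and dry it, then wet triplicate 5 mg portions, accurately weighed, with 50 µL of 72% acid. One set gets four hours at room temperature and another gets one hour, with an easily hydrolysed cellulose as control. Then I add 1.45 mL of water, autoclave with recovery standards for an hour at 121 °C, centrifuge and look for pellets.

Will waiting cost me xylose or mannose? It should cost little, but support for four hours is thin, which is why I want both times. More glucose with steady minor sugars means the hour was too short. Less xylose means degradation.

Finally, I will total the recovery-corrected anhydro sugars against dry mass. Several percent may still be missing. I will report that, and check lignin and extractives before blaming undissolved cellulose.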